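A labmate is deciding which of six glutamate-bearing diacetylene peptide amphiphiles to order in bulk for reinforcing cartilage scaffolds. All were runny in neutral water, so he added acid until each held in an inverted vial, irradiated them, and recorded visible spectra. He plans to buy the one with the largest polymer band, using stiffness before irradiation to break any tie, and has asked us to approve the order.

This ranking could buy the wrong peptide, because acid gelation may have held back the best candidate. Diacetylenes apparently need a particular packing geometry, which suppressing charge can disturb even as the sample firms up. Initial stiffness is therefore a poor tiebreaker too. He should start with fresh, salt-free solutions at pH 7, however runny, and also test pH 5 and 9, since each molecule may peak elsewhere. After irradiating all of them equally at about 5 mM, he should choose the peptide and pH together by absorbance integrated from 400 to 700 nm.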